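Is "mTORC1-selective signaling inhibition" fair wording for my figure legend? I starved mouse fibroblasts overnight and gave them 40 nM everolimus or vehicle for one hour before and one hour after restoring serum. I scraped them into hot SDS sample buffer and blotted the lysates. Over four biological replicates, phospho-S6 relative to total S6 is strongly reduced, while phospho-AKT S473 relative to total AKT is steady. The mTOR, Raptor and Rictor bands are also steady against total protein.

Yes, that is the standard reading of these blots, provided you state the dose and duration.

The time to worry about short everolimus treatments is when you measure how much Rictor stays attached to mTOR through a gentle extraction and pulldown. In that assay, Rictor can decline together with Raptor despite normal phospho-AKT, so selective signaling effects do not predict selective partner loss.

You lysed directly in hot SDS and loaded whole lysate. None of your bands depends on a complex holding together. The Rictor band reports how much Rictor protein is present, and the phospho-bands report the signaling that your legend describes.

Keep your analysis as it is. Divide each phospho-signal by its corresponding total protein, express the treated value relative to its matched vehicle, and plot all four replicates with an interval. A suitable legend would be: "Two hours of 40 nM everolimus selectively inhibited mTORC1 signaling, as judged by reduced S6 phosphorylation and preserved AKT S473 phosphorylation." You need no interaction experiment to support that sentence.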